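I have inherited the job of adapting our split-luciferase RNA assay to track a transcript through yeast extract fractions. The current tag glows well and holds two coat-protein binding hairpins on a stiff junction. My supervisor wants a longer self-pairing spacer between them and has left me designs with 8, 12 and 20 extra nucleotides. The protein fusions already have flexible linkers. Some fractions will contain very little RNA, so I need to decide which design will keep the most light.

I need pairs here, because the spacer supplies both strands. Halving gives four, six and ten pairs, which at 33 degrees each means about 130, 200 and 330 degrees. The two shorter designs turn the reporter halves apart and could go dark despite our linkers. The longest nearly restores their orientation, and its extra distance should cost only part of the light. I will favor it. Since this reasoning rests on one scaffold family, I will check the folds and compare all three with the original at equal RNA amounts, looking for a rebound.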